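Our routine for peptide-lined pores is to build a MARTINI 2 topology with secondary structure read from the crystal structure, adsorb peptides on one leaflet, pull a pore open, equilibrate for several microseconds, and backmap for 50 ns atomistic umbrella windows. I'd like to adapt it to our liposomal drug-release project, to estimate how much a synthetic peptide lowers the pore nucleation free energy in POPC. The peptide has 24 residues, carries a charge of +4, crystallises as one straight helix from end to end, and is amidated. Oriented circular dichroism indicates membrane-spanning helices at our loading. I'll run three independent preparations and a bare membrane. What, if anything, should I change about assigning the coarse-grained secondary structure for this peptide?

The assignment matters because MARTINI 2 holds secondary structure fixed, and 50 ns atomistic windows cannot be relied on to repair a wrong fold. A peptide that really stabilises pores as a continuous helix would lower the calculated nucleation free energy, but so might one artificially held in that shape. Three preparations would share the error, and the bare membrane would not expose it. The question is therefore whether the assigned fold suits the membrane-bound peptide.

The most obvious danger is that the crystal contains a break or unfolded stretch, caused by packing, which the topology would preserve as a flexible segment. This peptide is helical from end to end, so there is no such feature to inherit.

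The converse danger is that it is helical only in the crystal. However, oriented circular dichroism indicates membrane-spanning helices at the relevant loading, which is independent evidence from the environment being modelled. The dimensions also agree: 24 residues at 0.15 nm each give about 3.6 nm, enough to span POPC without a mismatch that would force a hinge or an extended segment.

The spectra cannot exclude slight bending or frayed ends. Still, a MARTINI helix can flex somewhat, and terminal fraying is the kind of fast, local change that can begin to relax after backmapping. Inserting a coil segment would impose a feature that neither measurement supports. The peptides might be less helical when first adsorbed, but that stage only serves to prepare the pore, and the measured state at your loading is helical. Finally, amidation favours helicity at the C-terminus, and the +4 charge is set separately from the secondary structure.

I see no reason to alter the assignment. Read it from the crystal structure as one continuous helix, and proceed with the three preparations and bare membrane as planned.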